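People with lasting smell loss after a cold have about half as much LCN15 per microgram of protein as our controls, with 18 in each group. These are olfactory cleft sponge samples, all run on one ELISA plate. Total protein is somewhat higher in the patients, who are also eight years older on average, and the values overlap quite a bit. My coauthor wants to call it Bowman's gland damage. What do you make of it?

It is an interesting result, but I would call it lower relative LCN15 abundance and leave gland damage as a hypothesis. Bowman's glands do make LCN15, so the idea is reasonable, but sponges cannot distinguish damage from reduced secretion, replacement by respiratory epithelium or sampling less olfactory mucosa.

Check the denominator first. Inflammation or plasma leakage raises total protein and lowers the ratio even when LCN15 is unchanged, although a modest rise would explain only part of a halving. Compare LCN15 per milliliter of mucus, allowing for any elution volume. If that is also down, extra protein is not the whole explanation.

Age comes next, because LCN15 tends to decline with it. Regress log concentration on group and age, show every point, and report the adjusted fold difference with its confidence interval. The overlap is compatible with a real group difference, though it limits diagnostic use.

With leftover sample, I would measure albumin for leakage and look for blood contamination. Also check the endoscopy notes for swollen or narrow clefts that limited placement. Even a well-placed sponge probably collects mostly respiratory mucus, since olfactory mucosa is deep and patchy. If you can recall some of each group, see whether the difference persists with a head-down lavage (1 mL of warm saline for one minute, kneeling with forehead on the floor), which tends to give much more LCN15 per microgram. Demonstrating damage would take histology.

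If the difference holds, you could write, "LCN15 relative to total protein was lower in cleft sponge samples from patients with postviral smell loss, which may reflect altered Bowman's gland secretion, loss of glandular tissue or a greater share of respiratory mucus."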